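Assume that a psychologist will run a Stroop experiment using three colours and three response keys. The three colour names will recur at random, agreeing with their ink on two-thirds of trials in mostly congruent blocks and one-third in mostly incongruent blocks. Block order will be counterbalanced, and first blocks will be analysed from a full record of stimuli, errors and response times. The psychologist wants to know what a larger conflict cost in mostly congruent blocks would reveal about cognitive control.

**1. Which adjustment matters most?**

The key adjustment is for whether the word called for the same response on its previous showing, at any lag. Such trials are faster, and they favour congruent trials only in the mostly congruent blocks. In this task's first blocks, accounting for them takes away the block effect. Previous-trial congruency accounts for only about half. Since outcomes differ from lab to lab, run the comparison yourself.

**2. How is it run?**

Search the intact record within participant and block, assigning +0.5 when the required responses match and −0.5 when they differ. Exclude first showings and trials with an error now, one trial earlier or at the previous showing. On those data, fit multilevel `congruency * block_type` models with and without the predictor. Then include previous-trial response repetition and estimate matching at lags of 1, 2, and 3 or more.

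**3. What should be concluded?**

A precise, near-zero interaction means recent word history can account for the effect, without identifying a mechanism. If it barely moves, present both models and retain the unadjusted estimate. If part remains, report it and test control using separate words whose congruency proportions are equal across blocks.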